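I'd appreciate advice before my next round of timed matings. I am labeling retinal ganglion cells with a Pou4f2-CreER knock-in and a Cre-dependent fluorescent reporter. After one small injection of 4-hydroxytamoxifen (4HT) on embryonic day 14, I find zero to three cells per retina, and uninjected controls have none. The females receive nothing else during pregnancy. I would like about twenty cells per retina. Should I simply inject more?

Your CreER is transcribed from the Pou4f2 locus, with no Tet-responsive promoter involved. Tet-controlled drivers can lose inducibility unless doxycycline starts in the first few embryonic days, and more 4HT cannot rescue them. That concern does not apply to your knock-in, so yes, raise the dose. Keep the injection day fixed, try roughly twofold increments within your approved range, and retain uninjected controls. Count cells across several litters, then choose the dose that most often gives about twenty separable arbors. There is no reason to add doxycycline.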